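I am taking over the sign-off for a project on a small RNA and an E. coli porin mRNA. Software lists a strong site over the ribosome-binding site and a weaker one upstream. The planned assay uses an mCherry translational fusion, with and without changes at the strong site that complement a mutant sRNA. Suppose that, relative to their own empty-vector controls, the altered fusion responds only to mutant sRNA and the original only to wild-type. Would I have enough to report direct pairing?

The upstream prediction makes me pause, because a second match can spoil this kind of test. With one overexpressed OxyS mutant and nusG translational reporters, compensating the best site alone gives no rescue and leaves slight repression by the wild-type sRNA. Both sites must be changed before specificity switches. So after a failed rescue, with a mutant that accumulates and another match nearby, I would want the sites compensated separately and together before rejecting pairing.

The outcome I am supposing here, however, is a complete switch from one repair. The mutant sRNA loses the original target and gains the altered one, and the wild-type sRNA does the reverse. That establishes pairing however many other sites the program lists. It also shows that the mutant RNA is functional, and the separate empty-vector controls account for any change in basal expression.

There would be no failed rescue to explain, and further reporters would add nothing to this claim. I will keep the two-fusion design and, on that outcome, sign off the porin as a direct target.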